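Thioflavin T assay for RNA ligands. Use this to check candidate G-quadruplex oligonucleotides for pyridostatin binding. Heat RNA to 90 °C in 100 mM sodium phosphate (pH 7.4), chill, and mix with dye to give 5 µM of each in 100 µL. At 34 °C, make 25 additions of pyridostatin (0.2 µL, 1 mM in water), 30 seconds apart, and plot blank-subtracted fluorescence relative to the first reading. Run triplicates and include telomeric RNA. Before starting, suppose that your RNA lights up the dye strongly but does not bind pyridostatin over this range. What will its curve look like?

If pyridostatin leaves your RNA alone, the dye stays bound, so any change in signal must come from the titration itself. Dilution is the obvious candidate. Your 25 additions total 5 µL, taking the volume to 105 µL and pyridostatin to about 48 µM. Dye and RNA concentrations each fall by 4.8%. With tight dye binding, the signal falls by about that much, and even with weak binding, where the complex depends on the product of both concentrations, it falls by only about 9%. Mimicking substantial displacement would take several times more water.

Pyridostatin could also dim the signal optically, but it absorbs mainly in the ultraviolet, whereas thioflavin T is excited near 440 nm and emits near 490 nm. Little filtering is expected at those wavelengths, and tens of micromolar is far too low for appreciable collisional quenching.

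The remaining consideration is drift over the roughly 12.5-minute run. Thioflavin T fluorescence is temperature sensitive, so a sample still warming from the chilling step could lose signal. Letting the first reading settle at 34 °C deals with that, and a matched water titration will capture any residual drift or bleaching together with dilution.

Expect a nearly flat curve, starting at 1.0 and sloping gently to roughly 0.90 to 0.95 at the last addition. The strong initial brightness disappears in the normalisation and simply makes the trace cleaner. Telomeric RNA should show a much larger, dose-dependent fall as pyridostatin displaces the dye, so the two should be easy to distinguish with the protocol as written.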